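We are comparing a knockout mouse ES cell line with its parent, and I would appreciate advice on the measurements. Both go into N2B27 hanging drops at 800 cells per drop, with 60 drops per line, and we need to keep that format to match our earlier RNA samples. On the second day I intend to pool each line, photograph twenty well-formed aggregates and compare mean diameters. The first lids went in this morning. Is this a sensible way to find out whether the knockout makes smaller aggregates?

Look inside the drops before you pool them, because pooling destroys information that you need. In N2B27, 800 cells commonly end up divided among several aggregates of different sizes. The familiar single sphere belongs to drops with serum and LIF, or to N2B27 cultures in round-bottomed wells. Your knockout could therefore look smaller simply because its cells are shared among more aggregates, and picking well-formed examples could bias both means upwards.

First, photograph around ten intact drops from each line near harvest time. Count every aggregate and work out a separate mean per drop, k, for each genotype. Support for this effect is narrow and not quantitative, so let your images establish its extent.

Second, write down the anticipated total for each line, which is 60 × k × the fraction recovered.

Third, allow for how the cells were divided. An average aggregate began with 800/k cells at most. If the pieces were equal spheres, diameter would follow k^(-1/3), so splitting one into four would reduce it to 63% without any growth defect. Treat this as approximate, since the pieces will differ.

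Fourth, select a magnification, field count and debris limit that cover the sizes in both sets of photographs. Apply them to both lines and measure everything that qualifies, including apparent satellites.

Fifth, compare the full diameter distributions and show the counts per drop beside them, repeating this across independent cultures.

Finally, reconcile each pooled total with the anticipated one. A much lower number points to lost material, fusion or an excessive size limit, and finding about 60 offers no reassurance.

Should you later need matched starting sizes, put equal counted numbers into non-adherent, round-bottomed 96-well plates, check for a single aggregate in each at 48 hours, and leave them in separate wells.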